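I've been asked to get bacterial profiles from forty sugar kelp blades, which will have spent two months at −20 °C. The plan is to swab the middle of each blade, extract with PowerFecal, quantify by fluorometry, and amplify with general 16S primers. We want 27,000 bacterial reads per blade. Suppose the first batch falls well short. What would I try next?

My instinct is to scrub harder, or grind the tissue. But what I want lies on top of something much larger that the same test detects. In that arrangement, extra force tends to bring up more of the underlying material, so yield can climb while the useful share shrinks.

Underneath my bacteria are kelp cells, whose chloroplasts carry 16S genes. Even a swab damages those cells, which is probably why swabs give so many chloroplast reads. Grinding would add PCR inhibitors too. I could use up the blades chasing DNA and then wrongly blame the freezer.

I'll try washing, which can give fewer chloroplast reads from frozen tissue as well. I'll cover 3 g of pieces with sterile phosphate-buffered saline containing 1% detergent–enzyme biofilm remover, since buffer alone detaches little, and shake at 180 rpm for two hours at 25 °C. Fifteen minutes at 300 × g will drop the debris. The supernatant then gets ten minutes at 10,000 × g and 4 °C.

I'll also replace the bead-beating kit, which can add to chloroplast carryover, with QIAamp Fast DNA Stool. The yield may barely register, but with kelp, removing inhibitors counts for more. I'll run reagent blanks and judge each extract by whether it amplifies undiluted.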